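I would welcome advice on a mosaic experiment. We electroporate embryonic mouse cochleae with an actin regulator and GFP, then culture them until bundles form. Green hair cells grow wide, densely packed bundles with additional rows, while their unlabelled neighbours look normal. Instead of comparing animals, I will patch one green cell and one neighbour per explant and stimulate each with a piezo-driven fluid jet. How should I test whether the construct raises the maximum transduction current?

Pairing controls for the explant, but it cannot make the two bundles respond equally to the jet. The green one may leave channels unrecruited at modest drive and come apart at high drive, erasing a real difference. The most useful change is to add a steady excitatory push while keeping the oscillation safe.

1. Build a waveform with two identical sine bursts and an intervening step toward the tallest row. Begin with five cycles at 50 Hz and a 100 ms step, resting several seconds between sweeps. These values are unvalidated starting points.
2. On spare explants, learn which drives separate rows. Try the second burst both just after the step and with the offset still applied, then adopt one arrangement for every cell. For a maintained offset, verify channel closure during the negative half-cycle.
3. Watch each bundle as you bring up the sine wave. Stop at the plateau or short of the damaging drive, whichever comes first.
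4. Leave that amplitude alone. Introduce the step at around a quarter of the peak drive, and edge it up until the second response grows no more, keeping the bundle in one piece.
5. Collect sweeps with no step to test repetition itself. Finally, repeat a weak stimulus, and reject anything recorded after splitting or persistent current loss.
6. Average the peak-to-peak current within each burst to obtain I1 and I2. Report both, along with R = I2/I1.

Compare R and the largest reproducible current within each pair of cells. A ratio over one suggests that the sine wave left current untapped. A ratio close to one with flat peaks favours saturation, and a lower ratio points to adaptation, rundown or injury. Describe unsaturated currents as lower bounds.

Experience with this approach is slight and comes from a single mutant, so let your ratios tell you the size of the benefit. A larger current in green cells would fit with working extra rows, but would not show where the channels sit or that you reached them all.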